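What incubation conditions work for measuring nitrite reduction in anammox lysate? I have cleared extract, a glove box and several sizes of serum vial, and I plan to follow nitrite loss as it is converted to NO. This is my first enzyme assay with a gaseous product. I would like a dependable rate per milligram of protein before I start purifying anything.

Choose 20 mL vials, add only 0.3 mL, and keep them off the shaker. More headspace improves activity, most likely because NO is inhibitory. You might expect swirling to help too, but with "Ca. Kuenenia" it has been observed to do the opposite. Dilute extract makes NO slowly enough that diffusion should clear such shallow liquid unaided.

Use 20–40 µg/mL protein in anoxic pH 6.2 phosphate (200 mM) with ascorbate (1 mM) and phenazine ethosulfate (0.2 mM). Add nitrite (0.5 mM), crimp, and park the vials somewhere dark at 30 °C. Collect time points for two to four hours, since you will lose only around 1 µM each minute. Subtract the no-enzyme rate from the linear consumption rate, and µM/s divided by mg/mL protein gives nkat/mg.

Nobody has established why shaking hurts or by how much, and the evidence is narrow. You can check with still and shaken replicates, blanking each separately. Shake only if that shows a real advantage.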